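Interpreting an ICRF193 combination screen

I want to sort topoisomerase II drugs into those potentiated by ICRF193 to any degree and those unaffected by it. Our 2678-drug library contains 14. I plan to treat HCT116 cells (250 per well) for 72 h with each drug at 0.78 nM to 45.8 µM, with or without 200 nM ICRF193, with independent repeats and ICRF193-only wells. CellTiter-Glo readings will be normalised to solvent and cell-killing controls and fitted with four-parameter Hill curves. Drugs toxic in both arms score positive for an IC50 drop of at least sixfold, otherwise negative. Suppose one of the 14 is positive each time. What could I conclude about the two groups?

The groups you want are divided by whether there is any potentiation, but your scoring divides them at a sixfold IC50 drop. A drug whose IC50 reliably falls from 1 µM to 250 nM is potentiated fourfold, yet it scores negative, just like one whose curve never moves. Repeating the screen will not fix this, because an accurately measured fourfold shift fails every time.

This would matter little if shifts could only be very large or absent, but there is no reason to expect that. Topoisomerase II drugs differ in how they trap or inhibit the enzyme and in how much of their toxicity comes from other actions, so two- to fivefold shifts are entirely plausible. ICRF193 could also protect against some of them by reducing the enzyme available to form cleavage complexes. That antagonism would score negative too, as would a drug that becomes toxic only in the combination.

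Your planned data can separate many of these cases. First normalise the combination arm to the ICRF193-only wells, so that its own toxicity is not mistaken for potentiation. Then estimate each drug's log IC50 ratio with a confidence interval across independent repeats, allowing for the 14 comparisons, and inspect maximal killing and incomplete curves separately. Call a drug potentiated if its interval lies wholly on the side of increased potency. Call it practically unaffected only if the interval fits within a narrow margin chosen beforehand, such as 1.5-fold either way. Report the others as antagonised or unresolved.

From the scores alone, you could conclude that one drug is reproducibly and strongly potentiated under these conditions and that 13 did not meet your criterion. You could not conclude that those 13 are unaffected, or that the positive drug is the only one potentiated.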